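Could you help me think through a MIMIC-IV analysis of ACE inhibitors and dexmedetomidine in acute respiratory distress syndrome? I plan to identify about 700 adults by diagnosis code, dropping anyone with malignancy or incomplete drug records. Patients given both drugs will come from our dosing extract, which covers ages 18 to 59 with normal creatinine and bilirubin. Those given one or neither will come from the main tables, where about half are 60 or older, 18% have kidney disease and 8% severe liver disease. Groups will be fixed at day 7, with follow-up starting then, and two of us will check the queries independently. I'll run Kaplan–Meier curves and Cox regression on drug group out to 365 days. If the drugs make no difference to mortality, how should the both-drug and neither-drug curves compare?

Let's follow one patient through this design. She is 72, has kidney disease, and receives both drugs. She survives to day 7, but she never reaches our both-drug group, because the dosing extract excludes her. If she had received neither drug, we would have counted her, along with her high risk of dying that year. Meanwhile, a 45-year-old with normal creatinine and bilirubin can enter either group. So even with inert drugs, the groups contain different people.

How big is that difference? About half the comparison patients are 60 or older, against none of the both-drug patients. If older patients have roughly twice the mortality, age alone gives the neither group about 1.5 times the risk. Kidney disease in 18% and severe liver disease in 8% widen the gap, although they overlap with age. Nothing in a Cox model containing only drug group corrects this, and checking the queries will just confirm that we selected these people accurately.

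We might also worry that our patient has to live long enough to collect two prescriptions, which would credit the drugs with survival she already had. But we fix groups at day 7 and start everyone's clock then, so that bias is handled, provided we include only those alive at that point.

So with no drug effect, we should expect the both-drug curve to sit clearly above the neither-drug curve, with a hazard ratio of very roughly 0.5 to 0.7, though significance will depend on group size. To fix it, we draw every group from the main tables, or apply the extract's age, creatinine and bilirubin limits to everyone, measured at the same time point. Adjustment alone is unreliable because we have no older or organ-impaired both-drug patients to compare. Then we adjust for remaining severity, especially shock, since patients stable enough for an ACE inhibitor already have better prospects.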